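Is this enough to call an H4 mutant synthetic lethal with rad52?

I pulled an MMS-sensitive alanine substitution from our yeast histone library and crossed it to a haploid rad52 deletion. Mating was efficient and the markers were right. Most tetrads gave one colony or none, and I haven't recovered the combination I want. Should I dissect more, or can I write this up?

Best answer: Measure the library parent's DNA content first, using flow cytometry with known haploid and diploid controls. These stocks can diploidize and still mate efficiently. Your cross would then be triploid, killing spores of every genotype, and further dissection would only produce more deaths.

Then integrate the substitution into a fresh haploid and repeat the cross with several independent isolates and a matching wild-type construct, tracking the second H3-H4 deletion too. Retest MMS as well, because strong library phenotypes can disappear or deepen after rebuilding. Claim synthetic lethality only if death specifically follows the combined mutations.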